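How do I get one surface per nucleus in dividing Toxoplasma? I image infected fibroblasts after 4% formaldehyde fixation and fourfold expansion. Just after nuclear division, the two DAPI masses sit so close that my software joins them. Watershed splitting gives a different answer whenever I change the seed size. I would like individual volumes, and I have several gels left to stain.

Watershed has to guess where the border lies when DAPI offers little contrast. You could give the software a stained border using an approach from Plasmodium falciparum blood stages. Its support is narrow, covering one sulfonated dye and nuclear segmentation in segmented schizonts, so treat Toxoplasma as a pilot.

What matters most is the liquid in which you dilute DyLight 488 NHS ester. PBS alone, the natural choice for an amine-reactive reagent, picks out protein-rich structures such as rhoptries. PBS with 3% bovine serum albumin (BSA) reveals cell boundaries and the nuclear envelope. The reason is unknown, so do not assume it labels lipid.

1. Take a gel that has been anchored, embedded, denatured and expanded normally, and put it back in PBS.
2. Block with 3% BSA for half an hour, incubate with any primary antibodies, wash and cut it in two.
3. Put one piece in 3% BSA/PBS containing 10 µg/mL dye, DAPI and any secondaries. Give the other the same mixture without BSA. Expect that control to show protein density even though it was blocked.
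4. Leave both gently shaking for 2.5 hours at room temperature, protected from light.
5. Do three PBS/Tween-20 washes of 10 minutes each, and expand again in water.
6. Record Airyscan or equivalent stacks with 0.2–0.3 µm steps, putting the diluent in each filename.
7. Look through single planes for a rim around each nucleus. A brighter image is not necessarily a better one.
8. If the BSA piece has rims, calculate DAPI minus NHS, threshold automatically and generate surfaces.

Before scaling up, check for fused pairs, fragments and hollowed interiors. Your volumes will still describe the DNA-stained region. Report them as expanded, or divide by the measured linear factor cubed, which is 64 for fourfold expansion.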